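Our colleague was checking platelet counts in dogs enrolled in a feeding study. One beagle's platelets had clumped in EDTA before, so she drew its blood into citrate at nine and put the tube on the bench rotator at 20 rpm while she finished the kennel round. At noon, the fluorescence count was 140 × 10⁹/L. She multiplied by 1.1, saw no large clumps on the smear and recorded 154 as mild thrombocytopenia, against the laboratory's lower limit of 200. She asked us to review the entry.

The tube spent three hours turning before it was counted. Even gentle rotation makes platelets clump in citrate, and the analyzer no longer counts them individually. In human blood at room temperature, expect to lose about 30% in that time, roughly twice the loss in a tube left standing. Fluorescence counting does not recover these platelets, and the factor of 1.1 only accounts for the liquid anticoagulant. Her smear does not settle the matter, because small aggregates are easily passed over.

The entry should be reworked as follows.

1. Keep 154 as the measured, dilution-corrected value, and record the anticoagulant, delay, rotation and counting mode beside it.
2. Check whether handling could explain the shortfall, using fresh count = measured count / (1 − fractional loss). Here, 154 / 0.70 gives about 220, which is within range. A customary allowance of 15% would give about 180 and leave the dog looking abnormal.
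3. Label 220 as a rough illustration. It borrows a human figure that rests on limited evidence, and dogs may lose more or less. It justifies withholding the diagnosis until the count is repeated.
4. Draw fresh citrate blood, invert it to mix, count it immediately and multiply by 1.1. Base the study entry on that result.

Switching to magnesium sulfate would not be a reason to keep using the rotator. Human counts hold well in those tubes when upright, but fall by about a third after three hours of turning.

If kennel samples must wait, test paired still and rotated tubes from several dogs. Count in duplicate at baseline, at 15 minutes and hourly, and calculate 100 × (later − baseline) / baseline for each. Allow only a tested delay for which the confidence interval of the typical change lies within the permitted bias, such as ±4.5%.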